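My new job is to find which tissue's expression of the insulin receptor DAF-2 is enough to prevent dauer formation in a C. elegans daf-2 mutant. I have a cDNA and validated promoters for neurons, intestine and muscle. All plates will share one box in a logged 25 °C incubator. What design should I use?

Dauer assays are notoriously sensitive to temperature, but the shared box gives every genotype the same conditions. I'd also be restoring a protein that enters the secretory pathway, and some of those may travel. In this very assay, convertases can rescue from tissues lacking detectable substrate, perhaps after secretion. Labs' findings differ, so for those enzymes I'd check multiple sources and do tissue-specific knockouts.

A transmembrane receptor, though, signals into the cell that carries it. DAF-2 is the kind of cell-bound component used to verify promoter specificity in dauer experiments. Any rescue will reflect receptor activity in the expressing tissue, whatever signals follow downstream.

I'll do standard tissue-specific rescue, with three lines per promoter, count dauers against non-transgenic siblings, and report any rescuing tissue as sufficient.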